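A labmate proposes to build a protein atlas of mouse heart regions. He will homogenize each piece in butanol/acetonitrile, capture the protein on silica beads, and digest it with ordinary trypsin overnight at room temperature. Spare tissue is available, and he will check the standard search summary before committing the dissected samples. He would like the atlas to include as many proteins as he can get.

He should use the spare tissue to try a second digest. With cultured cells prepared this way, a rapid trypsin protocol yields about 25–30% more protein identifications than his overnight method. Whether tissue behaves likewise has not been established.

I would split one homogenate into replicates of equal protein content and digest half as planned. For the rest, suspend beads holding 100 µg of protein in 100 µL of the supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add heat-stable rapid trypsin at 1:25 and shake for an hour at 60 °C and 1,000 rpm. Recover the liquid, add 50 µL of 2.5% trifluoroacetic acid, and desalt. Analyze both sets identically.

In the summary, he should read proteins, peptides and sequence coverage before missed cleavages. The latter describe only what was detected, and can flatter the shallower digest.

He should adopt the entire rapid protocol if it improves identifications and coverage by more than the replicates vary, keep his own if that is deeper, and settle a tie on time and cost.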